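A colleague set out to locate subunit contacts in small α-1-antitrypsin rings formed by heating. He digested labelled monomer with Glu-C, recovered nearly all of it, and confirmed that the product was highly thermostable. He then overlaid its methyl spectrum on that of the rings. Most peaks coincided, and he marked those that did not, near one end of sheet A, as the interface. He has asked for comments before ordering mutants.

The mutants should wait until he has replaced the reference. Glu-C cleaves P5–P4, so his monomer's inserted strand ends four residues early. That alone moves two clusters of methyls at the sheet's base by up to about 0.3 ppm. Thermostability cannot exclude this, because the shortened form is also very stable.

He needs protein cleaved at P1–P1′. Following a small test digest, he should incubate bovine chymotrypsin with 1.5 molar equivalents of antitrypsin at 37 °C overnight and add an inhibitor cocktail active against serine proteases. Heavy losses to covalent complex are normal and worth accepting. He can recover free cleaved monomer on an anion exchanger with 0–1 M NaCl in 20 mM Tris, pH 8.0, choosing fractions by SDS-PAGE.

With buffer and temperature matched, he should compute Δδ = √[ΔδH² + (ΔδC/4)²] between the rings and each monomer. If his patch disappears against the chymotrypsin product, strand length explains it. Whatever persists merits investigation, although shifts alone do not prove a contact.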